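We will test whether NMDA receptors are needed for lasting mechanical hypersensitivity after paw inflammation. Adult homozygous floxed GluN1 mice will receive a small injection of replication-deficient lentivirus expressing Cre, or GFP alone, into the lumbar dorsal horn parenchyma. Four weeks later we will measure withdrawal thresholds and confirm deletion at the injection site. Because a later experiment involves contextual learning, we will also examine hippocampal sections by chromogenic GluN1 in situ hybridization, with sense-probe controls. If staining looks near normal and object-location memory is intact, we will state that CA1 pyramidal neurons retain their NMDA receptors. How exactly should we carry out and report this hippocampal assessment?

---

I first ask whether Cre could plausibly reach CA1. The vector cannot replicate, and a small parenchymal injection should stay largely local. Some could leak into cerebrospinal fluid, but dilution and distance make substantial hippocampal transduction very unlikely. Retrograde uptake does not offer a route either, since CA1 pyramidal neurons do not project to the lumbar cord. Nor would I expect transduced cells to export enough Cre to matter over four weeks.

Then I consider whether the assay could hide a loss. The enzyme keeps depositing product throughout development, so a densely packed pyramidal layer can saturate, and strongly stained neighbours can obscure scattered negative cells. Sense controls would not reveal that. Intact object-location memory could also coexist with partial deletion. These limits would matter if I expected mosaic recombination in the hippocampus, but here there is no credible source of it, so I see no need for electrophysiology or a reporter cross.

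I would take matched dorsal and ventral hippocampal sections from Cre and GFP mice, process them together with sense controls, and compare CA1 signal blind to group, using the animal as the unit. One precaution is to stop development at the same time for all slides, before the pyramidal layer saturates. The other is to use a probe within the floxed region, so that a residual transcript cannot pass for an intact one. The injected spinal sections will then show that the method can detect deletion.

I am confident the assessment can go ahead as planned, and I expect normal staining. If so, I would report that CA1 GluN1 mRNA staining and object-location memory showed no detectable difference from GFP controls, giving group sizes and effect estimates, and that this is consistent with CA1 pyramidal neurons retaining their NMDA receptors after spinally restricted deletion.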